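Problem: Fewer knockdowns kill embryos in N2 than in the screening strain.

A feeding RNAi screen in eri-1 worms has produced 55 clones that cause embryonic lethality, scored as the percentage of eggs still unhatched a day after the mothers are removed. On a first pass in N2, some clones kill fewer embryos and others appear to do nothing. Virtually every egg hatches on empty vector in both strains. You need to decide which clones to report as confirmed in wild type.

A hit can change direction between strains only if the readout has room to move both ways. With a signal such as dye uptake, a knockdown that lowers the value in an RNAi-enhanced strain occasionally raises it in wild type, possibly because the depth of silencing or the tissues reached differ. Such assays need a separate category for reversals.

Here, virtually all control eggs hatch, so lethality cannot fall appreciably below baseline. A clone that fails to transfer simply loses its phenotype. The usual explanation applies: knockdown tends to be weaker in N2, and hits selected for high scores tend to score lower on repetition. Proceed with ordinary confirmation.

1. Sequence the inserts to verify their targets.
2. Feed stage-matched N2 and eri-1 mothers in parallel, using the same bacterial cultures and temperature. Include empty vector and a clone known to kill embryos.
3. Repeat on at least three separate days, scoring coded plates.
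4. For each plate, calculate lethality = 100 × unhatched eggs / (unhatched eggs + larvae). Summarize by independent repeat, since eggs on one plate share their conditions.
5. Compare each clone with its own strain's empty vector, using a threshold chosen beforehand, and report confidence intervals.
6. List clones as confirmed in N2, detected only in eri-1, or not reproduced. Repeat any whose intervals are too wide to judge.

If the positive control fails, replace the plates and cultures before interpreting anything. If it works, report the clones that pass in N2 as confirmed. Those that kill only in eri-1 may still target essential genes, because residual product in N2 can be enough for hatching. A loss-of-function allele can settle the cases that matter most.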